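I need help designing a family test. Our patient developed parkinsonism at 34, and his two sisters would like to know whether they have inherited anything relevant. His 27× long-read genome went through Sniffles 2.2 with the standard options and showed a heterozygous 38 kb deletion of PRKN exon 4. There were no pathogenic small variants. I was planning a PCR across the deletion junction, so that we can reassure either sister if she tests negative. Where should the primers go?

Settle his genotype before designing primers. He may have a larger variant on his other chromosome, and a sister who inherited it would pass your PCR. Sniffles screens events above 50 kb by relative depth, and patchy coverage can make it reject a real one while reporting your 38 kb deletion perfectly.

Start with his existing alignment. Bin the coverage across PRKN and a few megabases either way, using normal sequence to judge the noise. Half the diploid level suggests a deletion, one and a half times suggests a duplication, and double suggests a triplication.

Then add `--long-del-coverage 1.5 --long-dup-coverage 1.1` to a second run. A lost deletion may reappear, but trust it only if junction reads and coverage boundaries support it. A large gain can remain absent despite tuning or realignment, so rely on depth or optical mapping for that.

If you find two variants, establish phase and test the sisters for both. Place primers around sequenced breakpoints, since optical positions can be several kilobases off, and use a dosage assay for any gain without a resolved junction.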